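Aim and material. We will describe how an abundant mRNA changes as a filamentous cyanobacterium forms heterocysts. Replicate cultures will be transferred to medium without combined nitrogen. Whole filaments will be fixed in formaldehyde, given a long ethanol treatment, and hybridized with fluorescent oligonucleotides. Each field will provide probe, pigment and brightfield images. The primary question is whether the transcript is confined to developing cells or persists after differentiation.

Sampling. Collection will cover 8–20, 24, 32, 40 and 48 hours and will continue regardless of blank results. Heterocysts can become undetectable near one day and label again by two, probably because envelope permeability changes. Stopping at the first blank could therefore falsely restrict expression to development.

Classification. With the probe channel hidden, low-pigment cells will be scored as mature if thick-walled and as proheterocysts otherwise. Late positives will not be presumed young. The primary outcome is labeled cells divided by cells scored, per class and time.

Background. Heterocysts will be judged semiquantitatively against stage-matched unprobed cells. Vegetative signal will equal probe − k × pigment, with k the channel ratio in unprobed vegetative cells.

Interpretation. A mutant lacking the target region will establish specificity. A blank will count as reduced expression only if a ribosomal RNA probe enters comparable cells and an independent transcript assay agrees. Because evidence for the timing is narrow and the mechanism is inferred, we will map the gap locally. Labeled mature cells will not be assumed to represent unlabeled ones.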